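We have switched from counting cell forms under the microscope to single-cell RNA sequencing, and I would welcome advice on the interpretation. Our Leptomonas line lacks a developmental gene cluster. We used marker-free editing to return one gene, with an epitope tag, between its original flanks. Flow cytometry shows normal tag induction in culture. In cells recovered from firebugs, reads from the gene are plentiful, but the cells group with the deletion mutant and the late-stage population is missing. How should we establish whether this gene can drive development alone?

Sequencing counts RNA, and in trypanosomatids a plentiful transcript need not yield protein. Translation and protein turnover can depend on the environment, so neither clean editing nor cytometry of cultured cells establishes expression inside the bug.

1. Restore the intact cluster with the same tag, otherwise preserving order and spacing, and ideally matching copy number. Confirm that it rescues.
2. Run both restored lines, wild type and the deletion through bugs together. Sample during normal expression, including before development diverges if expression starts that early.
3. Immunostain gut cells for the tag beside cultured cells at identical settings. Take background from gut-derived deletion cells.
4. Stage cells by morphology, then compare brightness, location and the positive fraction between the tagged lines within each stage.

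Normal protein without rescue means that the gene is insufficient in this background. Protein missing from a normally positive stage points to the construct. If that stage never appears, the absence could be either cause or effect. In both of those cases, report sufficiency as unresolved. Evidence for such expression loss comes from a single Leishmania locus, so let your own staining decide.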